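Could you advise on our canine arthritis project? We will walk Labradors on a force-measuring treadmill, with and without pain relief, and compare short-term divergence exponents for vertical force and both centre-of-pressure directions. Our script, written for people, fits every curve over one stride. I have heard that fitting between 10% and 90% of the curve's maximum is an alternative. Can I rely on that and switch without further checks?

You have three signals sharing one window borrowed from another species. Even in healthy people walking on a treadmill at preferred speed, log divergence rises rapidly for about 0.5–0.75 stride in vertical force, 1.5–2 strides in side-to-side centre of pressure, and longer fore-aft. A one-stride fit overshoots the first bend and stops short of the others. Labradors may have quite different timings.

The magnitude-based fit is workable, but I could not promise you more reliable exponents from it. Run a few dogs through your pipeline, plot each curve to its plateau, and overlay step, stride and 10–90% fits. Units shift a log curve vertically, so the percentages need defining. I would try measuring the rise from starting value to maximum, then fitting between the first crossings of 10% and 90% of it. Report that definition and the curve length.

Keep your one-stride window only if it lies inside all three rapid rises and modest length changes barely move the slopes. Otherwise, use the 10–90% fit and report whether the pain-relief effect holds under both.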